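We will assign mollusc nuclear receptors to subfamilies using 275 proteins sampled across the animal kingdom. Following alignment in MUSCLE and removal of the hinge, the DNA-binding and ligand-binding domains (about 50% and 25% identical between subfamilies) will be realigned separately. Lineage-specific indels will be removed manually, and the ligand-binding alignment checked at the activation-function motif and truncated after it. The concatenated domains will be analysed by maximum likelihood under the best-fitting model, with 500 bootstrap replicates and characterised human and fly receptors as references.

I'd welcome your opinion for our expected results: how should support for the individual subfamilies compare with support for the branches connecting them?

Consider what each receptor has had to preserve. Its DNA-binding domain must keep coordinating zinc and recognising DNA, while its ligand-binding domain can exchange many residues provided the helices still pack. Most subfamilies were established before molluscs, flies and humans separated, so their members share distinctive residues across both domains. The order of the earlier duplications left a fainter record, much of it since overwritten, and you have only roughly 300 columns from which to recover it.

At 25% identity, MUSCLE could pair ligand-binding residues that occupy different structural positions. To change assignments, however, those errors would have to favour the same wrong subfamily across enough columns to outweigh the conserved core and the DNA-binding domain. That is unlikely here. Slippage mostly affects loops and termini, and you are removing the hinge and indels, realigning the domains separately and checking the activation-function motif. The 25% figure also applies between subfamilies, whereas a mollusc receptor will usually align much more readily with its own relatives. Residual errors should mainly affect deep branches that are already uncertain.

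I would expect the individual subfamilies to be considerably better supported than the branches connecting them. As a rough guide, most subfamilies and their constituent groups should reach 85 to 100% bootstrap support, with large, diverse ones sometimes lower, while many connecting branches will fall below 70% and some below 50%. Your plan should assign most mollusc receptors confidently alongside their human and fly references, and an unresolved backbone would not undermine those assignments.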